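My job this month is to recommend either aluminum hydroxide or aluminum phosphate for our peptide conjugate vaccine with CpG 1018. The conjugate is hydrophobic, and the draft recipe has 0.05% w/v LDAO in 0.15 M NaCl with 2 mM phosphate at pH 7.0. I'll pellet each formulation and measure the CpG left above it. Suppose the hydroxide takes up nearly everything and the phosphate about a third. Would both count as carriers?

First I need to compare CpG recovery with and without LDAO, leaving aluminum out altogether. I'll give replicate tubes our normal incubation and spin, then read A260 against matched blanks. If detergent lowers the reading by more than the replicates vary, our assay has a problem. Not every lab gets the same result, so this has to be done in our buffer.

The concern is that 0.05% LDAO depletes dissolved CpG 1018 on its own, even in clear-looking saline at pH 7.0. Dividing by a control that contains LDAO would conceal this and could bias binding upward or downward.

That makes a third on aluminum phosphate weak evidence. Both it and CpG are negatively charged. The detergent might contribute to that figure, though real adsorption, perhaps through ligand exchange, is also possible.

I'll tally LDAO from every stock, cut it to the least that keeps the conjugate soluble, and check recovery again with conjugate but no aluminum. My recommendation will rest on binding measured once that mixture gives back all its CpG.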